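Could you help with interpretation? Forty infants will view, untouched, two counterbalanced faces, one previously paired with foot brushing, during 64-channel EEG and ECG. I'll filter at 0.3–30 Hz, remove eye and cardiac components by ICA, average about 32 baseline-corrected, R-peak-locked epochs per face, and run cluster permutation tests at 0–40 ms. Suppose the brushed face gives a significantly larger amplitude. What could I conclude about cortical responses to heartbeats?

Heartbeat-evoked potentials are usually measured roughly 200 ms or more after the R peak, allowing time for ejection, baroreceptor activation and conduction to cortex. At 0–40 ms, the ventricles are still depolarising and ejection has barely begun, if at all. That beat's sensory consequences cannot yet have produced a cortical response.

Meanwhile, the heart's electrical field is near its maximum. ICA removes it imperfectly, especially in short, movement-laden infant recordings, and a small residue can match a neural effect of a few microvolts. Counterbalancing does not help if the brushed face itself changes posture, breathing or cardiac activity.

Infant heart rate adds another problem. With beats roughly 400–500 ms apart, both the baseline and the test window contain activity following the previous beat. A late neural contribution is possible, but a condition difference in heart rate would also shift the baseline and change the measured amplitude.

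The result therefore would not establish a stronger cortical response to heartbeats. Residual cardiac field or a baseline shift is the likelier explanation. The ECG should be analysed identically, interbeat intervals compared, and a later window ending before the next QRS tested, with ECG amplitude and heart rate accounted for.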